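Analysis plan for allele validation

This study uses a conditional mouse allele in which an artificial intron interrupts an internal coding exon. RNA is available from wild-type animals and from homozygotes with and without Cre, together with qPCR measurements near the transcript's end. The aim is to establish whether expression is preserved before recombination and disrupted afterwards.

The primary endpoint will be the junction joining the host exon's downstream portion to the next exon, reported as 100 × 2^(−ΔΔCt) percent of wild type. The cassette donor can bypass that portion, partially before Cre and essentially completely afterwards, producing RNA that distant assays still detect. A junction value below the distant value will be taken as support for skipping. We will require an insertion site where this loss causes a frameshift, since in-frame products may remain functional. Because findings vary between alleles and the incidence is unknown, we will verify splicing by sequencing RT-PCR products.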